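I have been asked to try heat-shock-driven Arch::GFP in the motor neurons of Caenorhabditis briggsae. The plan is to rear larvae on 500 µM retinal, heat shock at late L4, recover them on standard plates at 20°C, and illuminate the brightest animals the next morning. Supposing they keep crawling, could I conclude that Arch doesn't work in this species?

I notice that an ingredient is offered during one period and its user is built during a later one. Unless the animal stores that ingredient, the two may never meet. Here retinal feeding stops just as Arch synthesis starts, so I could dismiss a perfectly good silencer. Brightness wouldn't warn me, because GFP shines without retinal.

In C. elegans this schedule gives essentially no paralysis, probably because free retinal becomes insufficient within about 6 hours, whereas Arch needs about 12 to act fully. For C. briggsae that is only a suspicion, so I'll run continuously fed and never-fed groups alongside, testing at 12 and 24 hours. I'll also give fluorescent nonresponders retinal for 3 hours, which is enough to load existing Arch in C. elegans, and retest. If they then stop, I'll blame missing cofactor and keep retinal in the recovery plates.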